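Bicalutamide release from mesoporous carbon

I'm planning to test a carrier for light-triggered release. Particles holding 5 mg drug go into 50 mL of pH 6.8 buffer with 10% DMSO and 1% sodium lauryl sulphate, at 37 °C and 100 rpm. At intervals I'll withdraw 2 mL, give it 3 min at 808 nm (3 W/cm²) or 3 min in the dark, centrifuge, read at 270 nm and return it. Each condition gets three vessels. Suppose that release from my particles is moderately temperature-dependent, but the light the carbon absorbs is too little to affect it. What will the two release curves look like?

With absorption by the carbon set aside, we need to ask what else the laser could heat. Bicalutamide, DMSO and lauryl sulphate are essentially transparent at 808 nm, and water absorbs roughly 2% per centimetre. Taking a 1 cm² beam and a 1 cm path, we deposit about 11 J in 2 mL, warming it by roughly 1 °C. Moderately temperature-dependent release would need a much larger or longer rise, especially as we expose only 4% of the vessel for three minutes each time. A clear tube and a non-absorbing holder keep it that way.

Next we consider handling. Aliquots cool outside the bath, and potassium in the buffer could precipitate dodecyl sulphate, so we should use sodium salts and avoid a chilled centrifuge. We should also resuspend and return the pellet, or we would remove about 4% of the particles per sample. Both effects apply equally to the two arms, so neither would create apparent triggering.

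We should therefore see two essentially superimposed curves, probably rising quickly and then levelling off as the surfactant and DMSO extract the accessible drug. There should be no laser-induced steps or meaningful difference in the plateau.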